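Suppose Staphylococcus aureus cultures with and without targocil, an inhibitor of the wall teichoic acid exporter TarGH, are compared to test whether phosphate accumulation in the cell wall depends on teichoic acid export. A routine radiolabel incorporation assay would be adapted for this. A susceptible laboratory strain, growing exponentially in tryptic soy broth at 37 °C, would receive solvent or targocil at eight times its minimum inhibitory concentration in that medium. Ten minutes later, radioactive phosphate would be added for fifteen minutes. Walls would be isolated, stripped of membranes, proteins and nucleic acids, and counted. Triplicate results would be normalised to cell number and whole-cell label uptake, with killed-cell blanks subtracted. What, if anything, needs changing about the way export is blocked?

I need export to be blocked before the label arrives and to stay blocked throughout the pulse. The strain is susceptible, and the MIC comes from the same medium, so binding to broth components is already allowed for. An exponential culture may be denser than an MIC inoculum, but even 10⁹ cells per millilitre with thousands of transporters each would supply only nanomolar target, against micromolar drug. Titration by the target should therefore be negligible.

Is ten minutes long enough? Targocil acts directly on an existing membrane transporter, so I don't need to wait for a protein to be diluted by growth. Polymer exported before the block could still be attached to the wall afterwards, but it was made before labelling and won't be counted. New label must also pass through the nucleotide and precursor pools, giving the drug a little longer.

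Resistant mutants arise readily, but the entire exposure lasts twenty-five minutes, roughly one doubling. A rare mutant cannot become a meaningful share of the culture in that time.

Blocked cells will keep putting label into lipid-linked precursors inside the cell, which could hide the effect if they were counted. Stripping membranes removes these along with lipoteichoic acid and phospholipids, while the nucleic acid step and killed-cell blanks deal with the other main backgrounds.

That leaves indirect effects. Slower growth or phosphate uptake could lower wall counts, but the exposure is short and both cell number and uptake are accounted for. Trapped precursors also tie up undecaprenyl phosphate, so peptidoglycan synthesis may slow. However, the peptidoglycan backbone carries essentially no phosphate of its own, so the affected label would still be in polymer that needs exporting. That knock-on effect follows from the export block and doesn't undermine the dependence being tested.

I find nothing that needs changing about the block. I would go ahead with targocil at eight times the MIC, the ten-minute pretreatment and the fifteen-minute pulse as planned.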